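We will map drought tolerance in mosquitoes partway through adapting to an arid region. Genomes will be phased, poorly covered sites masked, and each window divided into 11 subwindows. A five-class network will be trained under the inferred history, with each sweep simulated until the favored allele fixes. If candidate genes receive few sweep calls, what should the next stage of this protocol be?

The draft calibrates on one kind of signal and then searches for a related kind. Relatives may lack whatever the detector keys on, and so go uncounted. Influenza primers validated in birds can miss abundant pig viruses in this way, probably through sequence mismatch.

Your population's sweeps are likely to be incomplete. A network trained like yours can call partial hard sweeps predominantly linked, and seldom soft, despite perfect centering, probably mistaking them for a completed sweep's flanks. Real tolerance genes would be written off as hitchhikers. This may not hold everywhere, since labs' findings differ, so I suggest a fallback that includes a test.

1. Extend training to partial hard and partial soft sweeps, ending at frequencies between 0.20 and 0.99.
2. Give each a linked class, placing the sweep in a random flanking subwindow, and simulate about 2,000 examples per class.
3. Run both networks on held-out simulations. Rescan with nine classes if they recover most partial hard sweeps without appreciably weakening the original five.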